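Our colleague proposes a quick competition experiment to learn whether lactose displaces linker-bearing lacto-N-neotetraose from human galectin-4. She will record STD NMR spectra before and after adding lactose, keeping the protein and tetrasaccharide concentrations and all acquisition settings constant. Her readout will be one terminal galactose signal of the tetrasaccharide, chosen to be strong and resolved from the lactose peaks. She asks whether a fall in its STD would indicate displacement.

Competition data come from measuring the same proton's STD with and without a rival ligand. Trouble arises when residues are mapped against one another, because galectin-4 broadens this tetrasaccharide's internal galactose until it gives no STD, which can be mistaken for no contact. Her plan follows one measurable terminal galactose signal and infers nothing from the missing residue, so it is sound. She should calculate (off-resonance intensity − on-resonance intensity) / off-resonance intensity for that signal in each condition, and take a clear fall with lactose as evidence of displacement.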